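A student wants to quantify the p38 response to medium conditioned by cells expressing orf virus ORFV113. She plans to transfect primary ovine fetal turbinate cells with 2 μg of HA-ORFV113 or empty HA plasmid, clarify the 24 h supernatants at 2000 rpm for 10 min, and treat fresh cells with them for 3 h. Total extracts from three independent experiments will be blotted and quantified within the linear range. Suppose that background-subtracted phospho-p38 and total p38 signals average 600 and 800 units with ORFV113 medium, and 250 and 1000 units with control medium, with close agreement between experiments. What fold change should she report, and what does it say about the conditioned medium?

The phospho-specific antibody responds to p38 phosphorylated on its activation loop, whatever the stimulus, while the total antibody reports how much p38 is in the lane. Their ratio is 600/800, or 0.75, with ORFV113 medium and 250/1000, or 0.25, with control medium. The 20% lower total signal could reflect loading or a small change in abundance, but it cannot create the effect, since the phospho signal rises 2.4-fold even without correction.

Other things in the medium could give the same signal. Residual transfection reagent, plasmid DNA and nutrient depletion can all stress cells, but the empty-vector medium has essentially the same history. A mismatch would have to triple p38 phosphorylation in each of three independent experiments, which is unlikely with comparably prepared plasmids and cultures. If ORFV113 expression did nothing to the medium, both ratios should lie near 0.25.

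A more plausible possibility is that ORFV113 expression makes the donor cells release cytokines, lipids, vesicles or stress signals. A low-speed spin removes cells and large debris but leaves all of these, and they could produce the whole response with no ORFV113 in the supernatant. That would matter for a claim that the protein acts directly on the recipient cells. The question here, however, concerns the conditioned medium, and any such factors are part of its activity. Identifying the active component would be a separate experiment, for example HA immunodepletion alongside a mock depletion.

She should report a 3.0-fold increase in phospho-p38 relative to total p38 (0.75/0.25), calculating the value within each experiment and giving the mean and spread. Medium conditioned by ORFV113-expressing cells stimulates p38 phosphorylation at 3 h compared with empty-vector medium. This shows a transferable activity that depends on ORFV113 expression, while leaving its molecular identity open.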